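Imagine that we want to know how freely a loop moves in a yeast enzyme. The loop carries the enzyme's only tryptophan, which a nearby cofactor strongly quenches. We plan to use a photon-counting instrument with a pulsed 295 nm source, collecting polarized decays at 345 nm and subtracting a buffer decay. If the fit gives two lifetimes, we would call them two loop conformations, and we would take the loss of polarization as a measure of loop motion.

Both interpretations assume that the photons come from our tryptophan. Yet the BLUF domain of AppA, a bacterial light sensor, gives substantial 345 nm emission on 295 nm excitation when it has no tryptophan at all. Whether our enzyme does so is something we must measure. If it does, one of our conformations could really be a second emitter. Subtracting buffer cannot help, because that light arrives with the protein.

So we begin by making the enzyme without its tryptophan. We record buffer, enzyme and variant with the same protein concentration, pH, settings and counting time. If the variant's counts above buffer are negligible next to the enzyme's, we fit as planned.

If they matter, we repurify the variant. A signal that goes away points to contamination, and we repeat the comparison with both proteins purified the better way.

A signal that stays calls for a titration. We follow the variant's emission and 295 nm absorbance from around pH 6 to 9, within its folded range. If both rise reversibly, ionized tyrosine is a likely source, and we try a lower pH where the enzyme works and look again.

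If there is still background, we change the probe to 7-azatryptophan. Grow an E. coli expression strain that cannot make tryptophan, wash the cells three times, and starve them of tryptophan for 30 minutes at 30 °C. Give them the analogue for 15 minutes, cool to 18 °C for 30 minutes, and induce with 0.8 mM IPTG.

Excite the purified product at 310 nm and detect at 380 nm. In the AppA domain, only labelled protein shows a band there. For lifetimes, 321 nm excitation is workable. We assay our labelled enzyme's activity and run unlabelled enzyme at both excitation wavelengths. With activity intact and those controls dark, we take loop motion from the label's decays.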